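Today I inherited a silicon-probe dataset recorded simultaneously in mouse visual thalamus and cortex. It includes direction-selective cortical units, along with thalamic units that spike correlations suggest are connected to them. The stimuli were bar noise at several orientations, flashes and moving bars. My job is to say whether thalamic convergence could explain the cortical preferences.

I could sort the cortical space-time maps by tilt, but that would only catch timing gradients. A cortical cell pools overlapping inputs whatever instrument records it. Equally fast inputs with different sizes, orientations or surrounds could give almost as much selectivity and leave an unremarkable map.

The thalamic units therefore get most of my effort. After checking that each lacks direction tuning, I will average its firing after bar onset at every position in 20 ms bins. I need central kinetics, half-maximum width, elongation and flanking surround. Sorting must be strict, because merged units could mimic one broad field. Then I will regress each property on receptive field position along the target cell's preferred axis, grouped by cell and mouse.

I only have model evidence that this works, so I will require split-half agreement and see whether the summed inputs predict withheld motion responses. Making one property uniform at a time will estimate its contribution. My report must leave room for inhibition and for inputs the probes missed.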